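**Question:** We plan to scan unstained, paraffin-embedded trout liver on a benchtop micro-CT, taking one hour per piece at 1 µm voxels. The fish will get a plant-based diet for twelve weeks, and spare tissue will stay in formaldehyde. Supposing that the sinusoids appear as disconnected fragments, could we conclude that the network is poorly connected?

**Best answer:** Most people would query resolution, but your voxels fit several times across a sinusoid. I'd look instead at tracing channels filled with something nearly as dense as their walls. Such boundaries give little X-ray contrast and can sink into noise, which is probably why human liver sometimes images badly in wax. If trout behaves similarly, continuous sinusoids will look broken, and you'll underestimate connectivity.

Laboratories get mixed results, so test yours. Give a narrow paraffin core a long scan with drift correction and phase retrieval, then compare it with stained sections of that core.

If sinusoids remain untraceable, acidify spare fixed tissue with acetic acid, wash in phosphate-buffered saline and then ultrapure water, dehydrate in ethanol, snap-freeze and freeze-dry. Scan it dry and unstained. On limited evidence, this reveals human liver sinusoids and still permits H&E and some immunostains after rehydration and embedding. Architecture largely survives, but only about 30% of the volume may remain. For trout, measure pieces before and after drying, and check them against a conventionally processed neighbour before scoring connections.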